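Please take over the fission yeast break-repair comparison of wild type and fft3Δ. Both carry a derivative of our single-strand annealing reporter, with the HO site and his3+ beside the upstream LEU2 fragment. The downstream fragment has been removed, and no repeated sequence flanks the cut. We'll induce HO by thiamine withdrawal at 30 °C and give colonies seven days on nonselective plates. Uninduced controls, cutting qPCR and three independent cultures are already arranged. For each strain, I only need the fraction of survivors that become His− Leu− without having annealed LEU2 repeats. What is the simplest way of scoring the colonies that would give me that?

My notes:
The number wanted has three conditions attached: His−, Leu− and no annealing of LEU2 repeats. I should see how many of those actually need measuring in this derivative.

In the parent reporter, resection exposes both LEU2 fragments, which anneal to restore the gene and discard his3+. Here the downstream fragment is gone and nothing repeated flanks the cut, so the remaining fragment has no partner however far resection runs. Every survivor already meets the no-annealing condition. Junction PCR might separate end-joining deletions from larger rearrangements, but they all belong in the same requested count.

Could anything still become Leu+? The reporter relies on a leucine-requiring host, and a lone fragment cannot make the enzyme. The native leu1 locus is too diverged from budding yeast LEU2 to be an efficient donor, and reversion would be far too rare to shift a colony fraction. Plates lacking leucine would only confirm the genotype I started with.

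That leaves histidine. Cells that escaped cutting or rejoined with his3+ intact will stay His+, and they properly belong in the denominator as survivors. The qPCR will reveal unequal cutting between strains, while the uninduced controls cover marker loss that predates induction. Those controls also address background silencing of his3+ in fft3Δ, which is worth a thought with a chromatin remodeller missing. Slower resection or recovery in the mutant could delay its colonies, but seven days without selection is generous, and any inherited His3 protein will have been diluted away long before I score them.

I'll replica-plate the day-seven colonies onto minimal medium lacking histidine, containing leucine, thiamine and the strains' other usual supplements. For each culture, I'll divide the number that fail to grow by the total on the master plate and report that beside its uninduced value. I'm confident this single replica gives the fraction requested, because the construction of the strain settles the other two conditions.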